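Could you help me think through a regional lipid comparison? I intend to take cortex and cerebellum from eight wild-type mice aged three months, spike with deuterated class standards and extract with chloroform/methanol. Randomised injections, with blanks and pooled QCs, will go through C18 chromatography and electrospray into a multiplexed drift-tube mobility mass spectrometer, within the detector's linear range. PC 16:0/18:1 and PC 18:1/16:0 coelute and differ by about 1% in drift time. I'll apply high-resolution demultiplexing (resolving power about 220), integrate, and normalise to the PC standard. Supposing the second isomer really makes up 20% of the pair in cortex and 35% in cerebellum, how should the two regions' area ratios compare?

The first thing to compare is peak spacing with peak width. At a resolving power of 220, each peak is about 0.45% of the drift time wide at half height, so your isomers sit 2.2 widths, or roughly five standard deviations, apart. For Gaussian peaks, only about 0.5% of each crosses the midpoint, which is small beside a 20% component.

That sharpness is computed from broader, overlapping signals, however, so the processing could assign area to the wrong peak. This matters most for faint shoulders and low ion counts, whereas PC 34:1 is among the most abundant brain lipids and your ratios are only 4:1 and about 2:1. Even if 5% of each peak were credited to its neighbour, you would read 23% and 36.5%, preserving a 1.9-fold difference in ratio. A constant proportional bias would cancel between regions. Erasing the contrast would take a roughly twofold error specific to one region, which is implausible with strong signals and identical processing.

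That abundance could also strain the electrospray or the ion trap, even with a linear detector. But the isomers coelute and share a mass and headgroup, so suppression and trapping losses should affect them almost equally. Multiplexing also spreads the charge over several smaller packets, limiting space-charge broadening. The PC standard may not correct regional suppression perfectly if it elutes elsewhere, but it cancels from the isomer ratio.

You should therefore see PC 18:1/16:0 to PC 16:0/18:1 area ratios near 0.25 in cortex and 0.54 in cerebellum, making cerebellum about 2.2-fold higher. Expressed as the second isomer's share of the summed area, that is 20% versus 35%, or 1.75-fold. The individual shares may be off by a few percentage points, but the direction and approximate size of the difference should hold.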